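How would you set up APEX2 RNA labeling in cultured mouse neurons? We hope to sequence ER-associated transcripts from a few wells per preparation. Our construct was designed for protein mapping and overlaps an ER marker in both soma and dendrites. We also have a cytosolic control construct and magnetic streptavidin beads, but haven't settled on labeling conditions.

**Best answer:** Most people would first ask whether the fusion localizes properly in neurons, which your marker overlap covers.

I'd look harder at the recipe that usually accompanies such a construct. A tool repurposed for a new target brings along doses that suited the old one, and if the new target is harder to tag, much of it goes uncollected. The standard 0.5 mM probe comes from protein mapping. I suspect it would leave you with thin libraries, in which scarce ER transcripts would seem absent.

In HEK293T cells, 0.5 mM does limit RNA yield, and 5 mM biotin-aniline improves it without appreciable probe toxicity or evident spatial blurring. Biotin-phenol at 5 mM, by contrast, picks up considerably more unwanted RNA. Neurons may differ, so spend one preparation on a pilot.

Load wells with 0.5 or 5 mM biotin-aniline for 30 minutes at 37°C, add 1 mM peroxide for 10 seconds, then quench and extract immediately. Include probe-only wells to assess survival. By RT-qPCR, measure percent recovery of a known secretory mRNA, and divide it by recovery of a nuclear transcript to get specificity. Adopt 5 mM if yield rises, that ratio holds and the probe-only neurons stay healthy.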